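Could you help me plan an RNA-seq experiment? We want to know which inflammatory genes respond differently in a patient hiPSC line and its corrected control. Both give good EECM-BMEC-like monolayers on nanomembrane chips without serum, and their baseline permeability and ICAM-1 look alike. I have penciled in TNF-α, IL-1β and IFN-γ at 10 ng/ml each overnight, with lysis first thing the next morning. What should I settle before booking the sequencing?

Readouts from these monolayers can reflect injury at tiny cytokine doses. Overnight, around 10 pg/ml each activates them, 25 pg/ml usually breaks the barrier, and 50 to 100 pg/ml removes cells. At your dose, the gene list could mostly describe whichever cells survived.

Those figures come from one line, so titrate both of yours through 0, 1, 10, 25, 50 and 100 pg/ml. Inspect the entire live membrane first, then assess permeability, ICAM-1 and nuclear counts. Sequence at a shared dose that activates both while preserving coverage, and photograph every chip before lysis.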